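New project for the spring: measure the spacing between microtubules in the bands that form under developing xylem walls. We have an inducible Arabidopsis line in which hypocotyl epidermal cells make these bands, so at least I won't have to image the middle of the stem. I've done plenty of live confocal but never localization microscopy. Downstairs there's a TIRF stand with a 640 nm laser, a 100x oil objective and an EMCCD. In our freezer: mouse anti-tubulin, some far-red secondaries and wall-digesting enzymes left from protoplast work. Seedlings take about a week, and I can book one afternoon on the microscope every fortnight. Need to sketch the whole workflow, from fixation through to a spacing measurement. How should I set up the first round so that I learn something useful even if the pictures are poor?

Make round one a test of whether you can resolve single microtubules, using uninduced seedlings alongside induced ones. Antibodies thicken microtubules to about 50 to 60 nm, so tightly packed neighbours may merge even in good dSTORM images.

1. Sow staggered batches and induce when your live imaging predicts clear bands, before thick walls block antibodies.
2. Fix for an hour in 4% formaldehyde and 0.1% glutaraldehyde in 50 mM PIPES, 5 mM EGTA and 2 mM magnesium sulfate, pH 6.9, starting under vacuum. Keep it at room temperature, since cold depolymerizes microtubules.
3. Try 10 and 30 minute digestions in about 0.5% cellulase and 0.1% pectolyase or macerozyme. Nick the hypocotyls to get past the cuticle.
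4. Permeabilize in 0.5% Triton, quench in fresh 0.1% borohydride and block in 3% BSA. Use primary overnight at about 1 µg/ml, then secondary, ideally Alexa Fluor 647, at 0.04, 0.1, 0.4 and 4 µg/ml. In whole tissue, ordinary concentrations can bury filaments in haze and overlapping blinks. The low doses suit some root preparations but may not suit hypocotyls, so compare them and keep the one with separate blinks and continuous filaments. Include a no-primary control.
5. Screen on the confocal beforehand, so your afternoon goes on intact arrays. Keep the dim dilutions, as they may give the best dSTORM.
6. Press hypocotyls gently onto a poly-lysine #1.5 coverslip carrying fiducial beads. Seal in fresh 50 mM Tris, pH 8, with 10% glucose, 50 mM MEA, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase.
7. Use inclined illumination, because the wall keeps the cortex beyond TIRF range. Save a widefield image, then take 30,000 frames at 20 ms and full power.
8. Reconstruct in ThunderSTORM, correct drift and measure peak separations across bands, averaging along 300 nm stretches. Treat seedlings as your replicates.

Bring stained animal cells if you can borrow some. Poor blinking there implicates the buffer or laser, whereas failure only in seedlings points to preparation, labelling density or background. If single microtubules look sharp but bands stay solid even with dilute secondary, you still have band width and pitch, and the fine spacing needs expansion microscopy or TEM. Ask now whether the laser delivers at least 1 kW/cm² at the sample, as many TIRF stands fall short.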